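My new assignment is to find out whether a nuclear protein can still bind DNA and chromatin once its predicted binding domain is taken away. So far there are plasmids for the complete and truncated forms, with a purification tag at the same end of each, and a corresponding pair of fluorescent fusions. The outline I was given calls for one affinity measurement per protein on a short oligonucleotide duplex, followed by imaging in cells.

The outline assumes that the tag costs both forms the same amount of binding. Would it? If it lies across a lesser DNA contact, the complete protein may hardly notice, while the truncated one loses its remaining foothold. The domain would look indispensable, and every control on the complete protein would pass. Most of my effort should therefore go into an untagged comparison on more than one size of DNA.

First, I'll run a binding-residue prediction over the whole protein, including both termini, and position tags away from anything it flags.

Second, I'll purify both forms with a removable tag, save some uncut, and cleave the remainder, clearing out protease, released tag and residual fusion. My fallback is to tag each form at either end.

Third, I'll measure affinities using labelled 20, 40 and 60 bp duplexes at around 1 nM, with buffer and GC content matched. A short duplex can conceal a contribution that needs room for several contacts, and longer ones help me spot dye interference.

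Fourth, I'll work out R = KD(truncated)/KD(complete) in each condition and divide the tagged R by the untagged R. If the tag really cancels, I should get one within replicate error. Otherwise the untagged result takes priority.

Fifth, the imaging needs both forms as N-terminal and C-terminal fusions, unless an antibody lets me follow them untagged. Matched abundance, size and localization won't settle this.

Sixth, I'll test whether truncation changes oligomerization, as the domain might also hold subunits together.

I can claim a requirement only if binding is gone across tagging arrangements and lengths. A partial drop is a contribution. If time allows just one arrangement, I must name it and say that interference hasn't been excluded. There is little evidence on how often tags mislead this way, so if the untagged pair gives the same answer, I can skip further tag controls.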